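Diffusion MRI is meant to size muscle fibres from how they hinder water movement. I read that analysts steady the fit by fixing water's unhindered diffusivity, probably too high. The water then seems more confined than it is, and the fibres come out thin but plausible.

Absorbance fitting is meant to count flavoprotein radicals, taking each one's spectrum as known. If a partner protein weakens that absorbance, perhaps through shielding, the count drops spuriously. Both methods pass a faulty constant's error on to the answer.

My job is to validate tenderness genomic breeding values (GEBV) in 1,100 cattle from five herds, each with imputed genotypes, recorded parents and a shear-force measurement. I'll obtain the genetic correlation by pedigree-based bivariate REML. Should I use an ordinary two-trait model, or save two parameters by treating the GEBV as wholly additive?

Saving those parameters means asserting a constant, and the rest of the fit would bend around it. A heritability of one is my diffusivity or reference spectrum, and accuracy is my diameter or count. My direction is less certain, though. Theory says that independent genotype noise would depress accuracy, while ignored positive residual covariance from wrong parentage would flatter it.

The ordinary model wins, since real GEBV can show heritabilities near 0.4. I'll estimate both residual variances and their covariance, starting from single-trait variances and small covariances, with at least 5% of GEBV variance in its residual. I'll require only that the matrices stay positive definite.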